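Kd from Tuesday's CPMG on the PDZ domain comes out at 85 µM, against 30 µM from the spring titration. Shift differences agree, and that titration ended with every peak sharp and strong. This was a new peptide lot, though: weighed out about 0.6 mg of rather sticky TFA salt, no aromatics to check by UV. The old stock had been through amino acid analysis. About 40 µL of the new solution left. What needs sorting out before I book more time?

The peptide concentration is the first thing to settle. CPMG gives you an exchange rate and a bound population, so converting these to Kd depends on knowing how much peptide you added. Counterions and water often account for 20 to 40% of the mass, and weighing 0.6 mg of sticky solid adds more error. Having less peptide than you think inflates Kd while leaving the shift differences intact.

1. Send 10 to 20 µL for amino acid analysis, checking the facility's minimum first, and freeze the rest.
2. For a same-day estimate, dilute a few microlitres and measure A205 against matched buffer, using a sequence-based extinction coefficient. If DMSO or DTT interferes, use a fully relaxed proton spectrum against a known DSS standard.
3. Refit with the corrected concentration, and recheck the protein's too. With only a few percent bound, free peptide is a small difference between larger numbers, so modest errors can give threefold in Kd.

If the gap survives, compare temperature, salt and the actual sample pH, since residual TFA can acidify a weak buffer, and check the lot by LC-MS. Then repeat a short HSQC titration with the calibrated stock.

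You probably won't need more CPMG time. For future lots, make a larger stock, adjust its pH, quantify it once and freeze aliquots.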